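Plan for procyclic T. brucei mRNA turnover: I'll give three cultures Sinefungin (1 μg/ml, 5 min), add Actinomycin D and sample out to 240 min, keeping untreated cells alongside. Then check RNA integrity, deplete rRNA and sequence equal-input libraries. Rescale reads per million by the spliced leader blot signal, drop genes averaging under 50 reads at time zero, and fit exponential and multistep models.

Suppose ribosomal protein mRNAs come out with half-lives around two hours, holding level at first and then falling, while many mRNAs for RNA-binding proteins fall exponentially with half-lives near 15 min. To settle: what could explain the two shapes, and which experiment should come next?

My first thought is whether the plateau could be continuing mRNA production. Sinefungin blocks spliced leader methylation, and the usable leader pool should run out within minutes, with actinomycin then stopping transcription. Leakage lasting long enough to hold ribosomal protein mRNAs level for, say, an hour should also put a shoulder or floor on the 15 min curves. Their prompt exponential fall argues against that.

Next I wonder about scaling. As the pool shrinks, stable messages gain reads per million, and the blot has to cancel that gain. An exponential with a two-hour half-life leaves about 70% at 60 min, so I'd need a roughly 1.4-fold overestimate to flatten it. That would only stretch a 15 min half-life to about 17 min, so the fast curves wouldn't warn me. It is a sizeable systematic error, though, and unlikely if I quantify an unsaturated mRNA smear against rRNA, excluding the roughly 140 nt spliced leader precursor.

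What runs out? A fast transcript starting at 50 reads is down to the equivalent of three by an hour, so its shape rests on early samples. By 240 min the cells are stressed, but a plateau and a halving by 120 min don't depend on that last point.

So I'd read the shapes as most likely reflecting different decay routes. Ribosomal protein mRNAs probably pass through several slow steps, such as gradual poly(A) shortening, during which the transcript body is still counted. The unstable messages behave as though one step is limiting, such as recruitment of decapping and XRNA, or of very rapid deadenylation. Next I'd measure poly(A) length and abundance through the same chase, using RNase H northerns for a few members of each class, with and without CAF1 or XRNA depletion. I'd expect tails to shorten during the plateau, CAF1 depletion to prolong it, and XRNA depletion to preferentially stabilise the fast class.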